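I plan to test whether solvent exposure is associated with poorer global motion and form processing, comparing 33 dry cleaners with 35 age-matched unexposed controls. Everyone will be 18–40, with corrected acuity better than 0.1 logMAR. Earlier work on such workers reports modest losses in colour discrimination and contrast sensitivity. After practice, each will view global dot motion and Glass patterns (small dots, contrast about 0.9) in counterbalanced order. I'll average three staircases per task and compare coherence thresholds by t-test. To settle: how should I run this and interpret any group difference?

Your main interpretive question is whether the dry cleaners might simply see the dots less well. Small dots depend on fine spatial detail, and good acuity doesn't guarantee normal contrast sensitivity. However, coherence thresholds depend strongly on contrast mainly near the limit of visibility, and level off once the elements are clearly seen. At 0.9, your dots should be far onto that plateau. Even a loss of 0.1 to 0.2 log units would act roughly like lowering their contrast to 0.6 or 0.7, which should barely move either threshold. It would take a severalfold loss to matter, and that is unlikely in young adults with this acuity and only modest expected deficits.

Recent exposure could also cause temporary drowsiness or attentional lapses, which raise staircase thresholds. A few lapses will have little effect on an average of three staircases, but testing before a shift and including occasional high-coherence trials cheaply guards against anything larger.

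Run it as planned, with habitual correction and fixed luminance and viewing distance. Compare each person's mean log threshold by Welch's t-test, and report the group ratio with its confidence interval for each task. Your sample gives about 80% power for a difference of roughly 0.7 standard deviations. Higher thresholds in dry cleaners would reasonably indicate poorer global motion or form processing associated with exposure, though they would not prove that solvents caused it. If you want to claim that one function is more affected, test the group-by-task interaction.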